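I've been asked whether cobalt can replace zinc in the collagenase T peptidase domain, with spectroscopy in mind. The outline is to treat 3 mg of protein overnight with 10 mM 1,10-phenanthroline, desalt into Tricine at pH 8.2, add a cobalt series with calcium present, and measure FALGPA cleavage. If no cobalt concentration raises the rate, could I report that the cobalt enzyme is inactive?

I'd be judging a substitute without knowing whether the original would work in its place. Any swap has two halves, and if taking out the old part harms the protein, every replacement fails, however suitable it is.

Here the first half is doubtful. After a night in phenanthroline, this domain can lose roughly half its activity and regain none even with its own zinc and calcium. The chelator may disturb the metal's ligands from within the site, although that's only a suggestion. A flat cobalt series could therefore make me abandon a perfectly usable derivative. I couldn't credit the leftover activity to cobalt either, since it may come from zinc that never left.

Before concluding anything, I need a strip that the native metals can reverse, and for this domain EDTA is the better candidate. The contrast hasn't held in every lab, so I'll try both chelators on small portions, at 10 mM overnight at 4 °C, with a mock. After desalting into 250 mM Tricine, 400 mM NaCl, pH 8.2, I'll add 10 µM ZnCl₂, 10 mM CaCl₂, both or neither. Both together should roughly quadruple the EDTA sample's residual rate. Only in a batch that passes will I test cobalt plus calcium, scoring it against calcium alone.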